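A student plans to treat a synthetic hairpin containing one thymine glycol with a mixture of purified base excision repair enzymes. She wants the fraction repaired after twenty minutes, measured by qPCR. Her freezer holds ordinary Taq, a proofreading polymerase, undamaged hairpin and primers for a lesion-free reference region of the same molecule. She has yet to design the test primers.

**Where should her test primer end, and why?**

It should end one nucleotide beyond the lesion, which it pairs with A. In such a hairpin, that arrangement reduces amplification by a factor of up to about 50. The familiar design that stops before the lesion is less selective, as is stopping opposite it, so more unrepaired DNA would pass for product.

**Which reaction conditions preserve and enlarge that difference?**

She needs ordinary Taq, because proofreading leaves only about one cycle of separation. She should combine 200 nM primers with 1 attomole to 1 femtomole of hairpin. Ten touchdown cycles, cooling from 64 °C by 0.4 °C each, followed by thirty at 60 °C, give about seven cycles of separation.

**Suppose that, after reference normalization, her treated sample lags undamaged DNA by two cycles and untreated damaged DNA lags by seven. What should she report?**

Assuming perfect doubling, the apparent fraction is f = 2^(−2) = 0.25, and background is b = 2^(−7), or about 0.008. She should apply (f − b)/(1 − b) and report about 24% repair.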